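Can a correction manufacture a result? Urine chemists divide metabolite concentrations by osmolality, a measure of total solutes, to allow for dilution. But some signals, such as background noise, do not dilute. When a volunteer drinks, the divisor drops and those signals seem to climb. Any ratio misleads when the experiment moves its divisor in a way the correction does not allow for.

Consider a case from immunology.

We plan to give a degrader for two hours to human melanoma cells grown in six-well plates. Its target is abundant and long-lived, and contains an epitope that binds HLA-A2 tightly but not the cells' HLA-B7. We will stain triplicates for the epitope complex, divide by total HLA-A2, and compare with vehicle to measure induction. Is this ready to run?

Here too the divisor is exposed to the treatment, and whatever it does will be credited to the numerator. HLA-A2 corresponds to osmolality, but would probably move upward. Class I molecules need peptides to reach the surface, and peptides appear to be scarce, so a sudden supply could add complexes. Induction would then be understated.

The plan needs amending. Degrading one abundant protein can raise the whole presenting allotype, although the evidence comes from one mouse macrophage line and in human cells this remains a suspicion. Add antigen-free cells, give both lines degrader and vehicle, and stain HLA-A2 and HLA-B7 with allotype-specific antibodies. A rise confined to HLA-A2 in antigen-bearing cells would support increased peptide supply, whereas a rise in antigen-free cells would indicate another drug effect. Subtract the antigen-free background from the complex signal, and report it undivided, with the totals alongside.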